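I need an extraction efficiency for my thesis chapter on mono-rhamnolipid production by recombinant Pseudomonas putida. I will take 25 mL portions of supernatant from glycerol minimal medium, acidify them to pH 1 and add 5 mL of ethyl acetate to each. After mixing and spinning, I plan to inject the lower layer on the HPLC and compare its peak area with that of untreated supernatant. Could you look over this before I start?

That quick comparison would put an efficiency close to 100% in your thesis when you might be collecting only a quarter to two thirds of the product. Rhamnolipid does leave the lower layer under these conditions, but much of it never gets into the clear upper one.

I would change to pH 3, which leaves less interphase between the liquids than pH 1. It will still cost you a third or more of the product. Put aside some untreated supernatant, then shake each 25 mL portion with its 5 mL of ethyl acetate for 30 minutes at 250 rpm and room temperature. Centrifuge, pipette off the clear solvent and retain the interphase.

Measure both final volumes, as you will get back well under 5 mL of solvent. Quantify the untreated sample and both layers against standards, and multiply each concentration by its volume. Do so even if the boundary appears nearly clean. For the chapter, report the milligrams in the clear solvent as a percentage of the milligrams you started with.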